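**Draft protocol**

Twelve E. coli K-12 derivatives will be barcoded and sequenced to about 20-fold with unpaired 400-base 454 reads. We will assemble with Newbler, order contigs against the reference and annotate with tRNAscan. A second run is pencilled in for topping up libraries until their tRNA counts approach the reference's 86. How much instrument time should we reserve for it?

**Comments**

The schedule assumes that whatever is missed once will turn up on another try. That holds for random sampling gaps, but when a sequence's own properties exclude it, each attempt excludes it again. In PCR tests of gene copy number, a copy with a variant under the primer can fail on every repeat, giving beautifully consistent undercounts.

Here the excluding property is repetition longer than a read, which breaks contigs and affects many tRNA loci. Every library would appear to need topping up, and would still appear so afterwards.

This pipeline returns about 46 of the 86 genes, at low or high coverage. Tandem arrays at contig breaks generally disappear in their entirety, as do most tRNAs within rRNA operons. Please revise as follows:

1. Reserve no time for raising tRNA counts.
2. Expect about 46, with 39–53 as a provisional window.
3. Judge depth by coverage and contig number. Roughly 110–150 contigs is ordinary here, while about twice that suggests thin data.
4. Align tRNA outliers to the reference before booking anything, and investigate isolated genes missing from unique sequence.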